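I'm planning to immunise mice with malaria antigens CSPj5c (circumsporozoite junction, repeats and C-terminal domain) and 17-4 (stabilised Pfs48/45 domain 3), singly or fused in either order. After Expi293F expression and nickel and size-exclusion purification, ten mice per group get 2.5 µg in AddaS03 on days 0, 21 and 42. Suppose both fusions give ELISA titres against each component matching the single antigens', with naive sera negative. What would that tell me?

The comparison asks whether joining the antigens costs either one its immunogenicity, so the first consideration is what else could produce matching titres. Nickel purification implies a His tag, probably shared by the immunogens and the ELISA coating proteins. Antibodies to tags, linkers or residual Expi293F proteins could then score as component-specific, and naive sera would not expose them. To conceal a real loss, however, they would have to supply much of the titre. His tags are usually weak immunogens beside CSP repeats and a folded foreign domain, and size exclusion reduces contaminants and aggregates. Testing each single-antigen serum on the other antigen would measure this probably small contribution.

Dose also differs, because 2.5 µg of fusion contains less of each component than 2.5 µg of that component alone. This works against the fusions, so it would not undermine a match. Three doses in AddaS03 may bring responses near a plateau, though, and CSP may lend T-cell help to the small 17-4 domain. Modest intrinsic differences could therefore be hidden, although the result would remain true for this regimen.

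Finally, binding depends on antigen form. Mammalian expression can glycosylate any remaining acceptor sites, while emulsion and ELISA plastic can perturb folding. These exposures are shared across groups, and a stabilised domain should tolerate them reasonably well. Nevertheless, a total titre counts antibodies to both protective and unhelpful epitopes, which matters because transmission blocking through Pfs48/45 depends on conformational sites.

Matching titres would show that both components remain immunogenic in either fusion order, with no detectable interference in the amount of binding antibody at this dose and schedule. That supports advancing either fusion, with no preference between them from ELISA. Equal protection would still need to be established by membrane feeding assays for 17-4 and sporozoite inhibition or challenge for CSP.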